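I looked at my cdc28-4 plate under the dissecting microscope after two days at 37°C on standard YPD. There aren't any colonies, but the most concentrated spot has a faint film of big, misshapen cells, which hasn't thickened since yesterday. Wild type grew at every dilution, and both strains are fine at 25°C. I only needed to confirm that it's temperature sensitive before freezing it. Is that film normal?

Yes, that film is normal, and your plate confirms that the strain is temperature sensitive.

At 37°C, cdc28-4 cells stop dividing, mostly in G1 at Start, but carry on growing, so they become large and often elongated or pear shaped. Those already past Start when they warm up can finish that division first. In the most concentrated spot there are enough of these swollen cells to show as a haze. Leaky growth would keep thickening, and revertants or suppressors would appear as distinct colonies, and you have neither.

Go ahead and freeze it from the 25°C plate or a fresh culture grown at 25°C, in 15 to 20% glycerol at -80°C. Mark the stock "grow at 25°C" so that nobody revives it at 30°C out of habit, which can stress it and favour suppressors.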